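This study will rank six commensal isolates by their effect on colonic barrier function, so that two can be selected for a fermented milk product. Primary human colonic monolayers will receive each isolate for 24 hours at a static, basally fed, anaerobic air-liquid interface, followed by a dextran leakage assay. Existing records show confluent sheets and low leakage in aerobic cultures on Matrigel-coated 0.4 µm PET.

The usual approach would retain the aerobically validated inserts, but their monolayers can disintegrate during anaerobic coculture, so the ranking could reflect support failure. We will instead use 8 µm PET with a collagen I film, since large pores alone prevent confluence. After plasma, aminosilane, and glutaraldehyde treatment, each membrane will receive 200 µL of neutralized 1 mg/mL collagen in a 12 mm mold. This will be gelled, dried at 40 °C for at least 5 hours, rinsed, and Matrigel-coated. Because validation is limited, ranking will require whole-membrane confirmation of coverage after a full-exposure pilot.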